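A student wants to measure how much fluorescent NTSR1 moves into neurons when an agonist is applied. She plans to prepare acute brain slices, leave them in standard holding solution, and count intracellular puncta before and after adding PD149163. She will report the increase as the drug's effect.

**Why might she underestimate the effect?**

Slicing probably releases native peptide, which internalizes receptors before her first image and leaves fewer available to respond.

**What should she change?**

She should recover and keep slices in 1 μM SR48692, a reversible antagonist, until imaging. She then records a baseline in drug-free ACSF and adds 10 μM PD149163.

**Will leftover antagonist ruin the experiment?**

No, agonist at that concentration still causes clear internalization. How much pretreatment helps remains unmeasured, so she should also stimulate unprotected slices and compare.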